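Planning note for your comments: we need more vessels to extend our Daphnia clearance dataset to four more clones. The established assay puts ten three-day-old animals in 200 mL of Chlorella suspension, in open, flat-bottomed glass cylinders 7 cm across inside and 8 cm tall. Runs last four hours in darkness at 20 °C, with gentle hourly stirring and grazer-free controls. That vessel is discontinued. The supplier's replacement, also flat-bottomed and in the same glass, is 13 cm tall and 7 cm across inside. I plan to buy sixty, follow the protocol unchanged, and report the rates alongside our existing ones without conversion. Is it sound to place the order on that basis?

What matters is whether the animals or algae would experience anything different. An internal diameter of 7 cm gives a cross-section of about 38.5 square centimetres, so 200 mL stands about 5.2 cm deep in either vessel. The wetted wall, bottom area and free surface are also identical. That means the algae have the same distance to settle, and the Daphnia have the same swimming space, crowding and contact with the same glass.

The real change is the empty wall above the water, which rises from about 2.8 to 7.8 cm. Could that restrict oxygen supply? The vessel is still open, oxygen diffuses far faster through air than through water, and ten juveniles will use very little of the roughly 1.8 mg already dissolved during four hours. I can dismiss that. A taller rim could reduce evaporation slightly, but losses over this period at 20 °C should already be small, and grazer-free controls in the same vessels will reflect the resulting concentration change.

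Extra wall might alter shading, and with it algal growth or the animals' vertical position, but the runs are dark. Stirring means reaching 5 cm further down, yet the same gentle motion acts on a body of water of the same shape. The additional glass should not matter thermally once everything is at the assay temperature.

I find no plausible route by which the extra height would appreciably change clearance, and I am confident that no conversion is needed. It is sound to order the sixty vessels, follow the protocol unchanged and report the new rates alongside the existing ones.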